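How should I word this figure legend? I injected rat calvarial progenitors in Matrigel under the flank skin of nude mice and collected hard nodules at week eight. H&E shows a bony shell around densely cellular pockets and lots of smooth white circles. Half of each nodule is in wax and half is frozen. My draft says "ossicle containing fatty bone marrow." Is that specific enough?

It claims too much. Leftover Matrigel can probably produce those circles even at week eight. Stain your wax sections for perilipin and your frozen halves with Oil Red O, each beside known fat handled identically. Write "adipocytes" only for perilipin-rimmed circles backed by lipid staining. If the controls work and both tests are negative, write "non-adipocytic spaces, probably residual matrix."

The cellular pockets could be inflammatory infiltrate. Check them against femoral marrow for megakaryocytes, mixed blood precursors and sinusoids holding red cells before labeling them "marrow-like."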